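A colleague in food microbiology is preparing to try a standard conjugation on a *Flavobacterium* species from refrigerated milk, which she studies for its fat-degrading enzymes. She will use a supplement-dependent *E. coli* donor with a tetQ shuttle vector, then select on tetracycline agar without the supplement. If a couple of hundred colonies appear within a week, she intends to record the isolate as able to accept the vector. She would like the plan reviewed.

The plan lacks a mating in which transfer is impossible. In *F. psychrophilum* THCO2-90 on tetracycline-TYES, hundreds of recipient colonies can appear within a week even when the donor carries no plasmid. Whether the milk species does the same is unsettled, so she should regard her count as unverified until that control is blank.

She should mate the isolate with the same donor lacking the vector, plate it at the same density as the real mating, and watch both for at least seven days. An earlier reading could miss late background.

A blank control lets her keep tetracycline. Growth on it means the count does not measure transfer, and she should replace the tetQ coding sequence with a gentamicin marker. In *F. psychrophilum*, selection at 10 µg/mL largely prevents the background and yields transconjugants in about 3–4 days, making that a reasonable starting dose.

I recommend going ahead with the added mating, and recording the isolate as a recipient once the control stays blank and plasmid extraction confirms her clones.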